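At a glance, I would have called every pink chickpea nodule infected, since that colour normally signals symbiotic bacteria. But I read that the hormone cytokinin can induce uninfected structures that turn pink too, through an unidentified pigment. Only looking at the cells in sections separates them.

What I take from this is that an experimental condition can create new bearers of a familiar sign. Now for my own job.

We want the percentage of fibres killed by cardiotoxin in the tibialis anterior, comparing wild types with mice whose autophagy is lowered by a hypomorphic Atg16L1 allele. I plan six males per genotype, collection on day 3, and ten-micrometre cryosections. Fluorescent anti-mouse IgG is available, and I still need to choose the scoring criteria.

I too have one group in which the customary sign may be shared by something else. IgG inside a fibre is my pink, the mutation is my hormone, and a permeable survivor would be my empty nodule. Counting by fluorescence would exaggerate death in the mutants alone.

Plants can't tell me how large the error is. In these mice, though, otherwise normal fibres can take up IgG and internalise dystrophin over most of the muscle, and they seem to recover. Nobody knows the mechanism.

I'll add laminin and nuclear stains, with H&E on adjacent sections, and score blind. A positive fibre with normal size and shape, peripheral nuclei and no surrounding infiltrate is leaky, and stays out of my necrotic percentage.

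The comparison breaks down in one place: sections reveal infection immediately, whereas survival takes time to show. I therefore need a second cohort around day 6. If the leaky fibres live, their region should contain full-sized, IgG-negative fibres with peripheral nuclei and dystrophin back at the membrane.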